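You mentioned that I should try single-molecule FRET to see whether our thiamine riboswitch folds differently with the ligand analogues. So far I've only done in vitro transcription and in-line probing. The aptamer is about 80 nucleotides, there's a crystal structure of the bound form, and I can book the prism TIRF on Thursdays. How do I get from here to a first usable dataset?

I'd build one doubly labeled aptamer on a biotinylated tether and get it responding to TPP before touching the analogues. Allow about two months, much of it waiting for RNA.

1. Choose label sites from the crystal structure. The two sensor arms close around the ligand, so one dye on each is a good readout, and published TPP riboswitch FRET constructs are worth copying. Pick exposed, nonconserved residues about 35 to 45 Å apart when bound, avoiding ligand and tertiary contacts.

2. Order the RNA as two pieces, one with Cy3 and one with Cy5, including a 3' extension for a biotinylated DNA oligo. Join about 1 nmol of each with a DNA splint and T4 RNA ligase 2, remembering the 5' phosphate on the downstream piece, then gel purify. Annealing a labeled oligo to your own transcript is cheaper, but limits where the dyes can go.

3. Check by in-line probing that the modified construct binds TPP about as well as the original.

4. Spend your first Thursday on beads for channel mapping and a Cy3/Cy5 DNA duplex. Borrow PEG/biotin-PEG slides if you can.

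5. Anneal the RNA to its tether at 80 °C for two minutes, cool slowly and add magnesium. Coat the chamber with 0.2 mg/mL neutravidin, wash, and add 20 to 50 pM RNA for a few hundred spots per field.

6. Image in 50 mM HEPES pH 7.5, 100 mM KCl and 2 mM magnesium chloride, with 2 mM Trolox and an RNase-free PCA/PCD scavenger. Use 532 nm excitation at 50 to 100 ms, with brief red pulses to confirm Cy5.

7. Record without magnesium, with magnesium, and with 100 µM TPP added, collecting about 20 short movies and five long ones each.

You're ready for analogues once TPP gives a reproducible shift that reverses on washout. Use your probing affinities to saturate each one, or weak binding will look like different folding.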